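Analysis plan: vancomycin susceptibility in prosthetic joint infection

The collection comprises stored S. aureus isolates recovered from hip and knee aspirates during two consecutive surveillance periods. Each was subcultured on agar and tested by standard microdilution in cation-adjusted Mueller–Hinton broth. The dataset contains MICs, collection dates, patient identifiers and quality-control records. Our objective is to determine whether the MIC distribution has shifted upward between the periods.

We will analyse the MICs as recorded, using conventional surveillance methods.

Dosing time needs special attention when S. aureus is grown in synovial fluid before treatment. With shaking, it forms 5–30 µm aggregates after approximately 6 hours and visible clumps after approximately 9, and the two may respond differently. Those timings are inconsistent across laboratories and need a local imaging check by anyone using that model. Our isolates came from joints, but they were tested as fresh suspensions in broth, with drug present from inoculation. No aggregate-forming incubation occurred, so no size-based dosing groups are required.

1. We will retain the first isolate from each patient.
2. We will exclude runs with failed growth, sterility or reference-strain controls.
3. For each period, we will tabulate the MIC distribution, MIC50, MIC90 and proportion susceptible, applying the same breakpoints throughout.
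4. We will compare the distributions using a Wilcoxon rank-sum test corrected for ties.

Conclusions will concern changes in standard susceptibility over time. They will not be presented as estimates of killing within a joint.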